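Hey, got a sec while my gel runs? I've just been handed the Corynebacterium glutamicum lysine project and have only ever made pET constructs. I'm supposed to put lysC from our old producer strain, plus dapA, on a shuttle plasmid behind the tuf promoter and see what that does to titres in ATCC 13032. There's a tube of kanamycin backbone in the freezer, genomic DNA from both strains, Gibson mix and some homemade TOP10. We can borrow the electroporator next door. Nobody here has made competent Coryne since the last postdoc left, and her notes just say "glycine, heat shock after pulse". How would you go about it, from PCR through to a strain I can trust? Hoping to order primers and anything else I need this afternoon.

I'd build one Ptuf-lysC-dapA operon by Gibson. First confirm that the backbone has a Coryne replicon, since pK18mobsacB is also kanamycin resistant but won't replicate there.

Order primers with 25 to 30 bp overlaps to amplify producer lysC, dapA and roughly 200 bp upstream of tuf, giving dapA its own ribosome binding site. Assemble with linearised backbone for an hour at 50 °C, transform TOP10 and sequence the whole plasmid. Compare lysC with wild type for a feedback-resistance mutation, often T311I. If inserts come back missing or broken, grow at 30 °C and try wild-type lysC alongside. If only wild type clones, constant expression of the feedback-resistant enzyme may be harming E. coli. In that case, try electroporating a scaled-up, desalted assembly straight into Coryne, expect few colonies, and verify them by sequencing plasmid-specific PCR products.

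You'll need BHI, sorbitol, glycine, Tween 80, 2 mm cuvettes and a lysine assay. Grow ATCC 13032 at 30 °C in BHIS (BHI with 0.5 M sorbitol) plus 2.5% glycine and 0.1% Tween to an OD600 near 0.8. Wash four times in ice-cold 10% glycerol and concentrate about 100-fold.

Pulse 100 µl with 500 ng plasmid at 2.5 kV, 25 µF and 200 Ω. Immediately add 1 ml prewarmed BHIS and hold at 46 °C for six minutes to suppress restriction. Recover for two hours at 30 °C, then allow two or three days on BHIS with 15 to 25 µg/ml kanamycin.

Practise with empty vector now, which also makes your control strain. Compare three sequence-verified transformants against it in CGXII glucose medium, recording growth alongside titre.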